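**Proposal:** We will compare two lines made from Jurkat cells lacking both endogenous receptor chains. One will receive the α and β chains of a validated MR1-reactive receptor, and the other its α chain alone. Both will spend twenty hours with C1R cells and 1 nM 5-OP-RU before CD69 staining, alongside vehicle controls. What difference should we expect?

**Review:** A lone late measurement can conceal an earlier contrast. After deletion of an essential gene in mouse sperm precursors, for instance, affected cells die and leave deceptively normal survivors. With CD69, a weaker receptor catches up overnight, so sensitivity comparisons normally belong at four hours.

Catching up requires some signal to accumulate, though. An α chain without β cannot assemble a surface receptor, so your second line cannot recognise the ligand however long it waits. Expect clear induction in the complete line, and CD69 near vehicle levels in the other. Keep the twenty-hour coculture, and compare each line with its own vehicle control.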